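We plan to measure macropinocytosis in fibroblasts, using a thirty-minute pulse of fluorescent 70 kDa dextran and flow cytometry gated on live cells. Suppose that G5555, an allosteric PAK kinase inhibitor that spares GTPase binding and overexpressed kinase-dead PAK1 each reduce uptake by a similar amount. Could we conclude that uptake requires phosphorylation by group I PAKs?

Dead cells would be most people's concern, but your gate excludes them.

What strikes me is that all three treatments leave a disabled enzyme able to bind things. Agreement between methods argues against their separate side effects, but cannot exclude an effect of the state they all create. Here, inactive PAK probably lingers as a scaffold and overstimulates PI3K. The resulting actin remodelling could lower uptake, and you would blame the whole loss on missing phosphorylation.

So you couldn't conclude that yet. Reports vary between labs, and these drugs lower phospho-AKT in some cancer lines, so start by comparing phospho-AKT over total AKT, cortactin rings and spreading with vehicle in your own cells. Then measure uptake with vehicle, PAK inhibitor, the PI3K inhibitor LY294002 at 10 µM, and both, confirming that excess signalling subsides while PAK stays inhibited.

Co-inhibition can restore persistent migration in fibroblasts, but uptake often needs PI3K, and if LY294002 alone abolishes it, the test is uninformative. Otherwise, partial rescue suggests that PI3K explains part of the loss, while a deficit remaining against LY294002 alone supports your conclusion without proving it.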